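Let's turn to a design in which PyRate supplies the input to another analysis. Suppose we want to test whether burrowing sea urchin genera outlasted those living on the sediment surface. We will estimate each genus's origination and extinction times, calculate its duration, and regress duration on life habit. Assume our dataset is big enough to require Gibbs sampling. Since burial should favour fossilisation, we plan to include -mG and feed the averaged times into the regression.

Notice that the regression sees only averages. If a chain spends millions of iterations at one level and then moves to another, you still get a tidy mean, with nothing to warn you. Gibbs sampling with -mG does produce occasional late jumps in PyRate v3, on some large sets of brachiopod and bivalve genera. We shouldn't presume that sea urchins escape them.

So begin the full analysis with -mG switched off. In those other groups, doing so yields times and preservation rates that all but coincide with Metropolis-Hastings estimates. Then check your own case before averaging. Follow every trace to its end, and lay the age-randomised replicates' preservation rates over one another, bin by bin.

Now, what have we given up? The model ignores preservation differences among lineages, and here those could masquerade as differences in duration. Agreement between samplers cannot rule that out. Because this bears directly on our question, first try -mG under Metropolis-Hastings on subsets small enough to converge. Then run the full Gibbs analysis without it, and state that assumption beside the regression.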